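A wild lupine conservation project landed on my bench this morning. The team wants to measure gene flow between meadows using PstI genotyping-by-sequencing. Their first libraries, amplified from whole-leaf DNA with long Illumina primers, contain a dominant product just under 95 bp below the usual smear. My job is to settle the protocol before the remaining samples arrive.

I should run total, nuclear, chloroplast, mitochondrial and lambda DNA, plus water, through the protocol before assuming primer dimer. In common bean, a similar product probably arises from primers partly matching mitochondrial DNA, but that may not hold for lupine. Product in water or lambda would implicate reagents. If only total and mitochondrial DNA yield it, I will lyse organelles with 0.5% Triton X-100, extract the pelleted nuclei and use two-step PCR, with primers able to anneal at 72°C. I will judge success before size selection hides the evidence.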